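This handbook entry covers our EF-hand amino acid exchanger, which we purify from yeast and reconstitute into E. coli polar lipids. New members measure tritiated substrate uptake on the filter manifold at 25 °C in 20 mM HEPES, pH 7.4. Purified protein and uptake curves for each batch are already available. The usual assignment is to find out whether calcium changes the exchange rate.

1. Reconstitute with 5 mM EGTA and about 3 mM MgCl₂, because anionic headgroups need counter-charges.
2. Compare EGTA with added calcium at 1.5 mM free Mg²⁺ in both, including washes. EGTA alone can abolish uptake in this low-salt buffer, so calcium rescue mimics regulation.
3. Repeat with the EF-hand domain deleted, because similar stimulation there cannot come from the sensor.
4. If that construct is inactive without calcium, raise magnesium until uptake plateaus. The evidence rests on one carrier, so ours may need a different amount.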